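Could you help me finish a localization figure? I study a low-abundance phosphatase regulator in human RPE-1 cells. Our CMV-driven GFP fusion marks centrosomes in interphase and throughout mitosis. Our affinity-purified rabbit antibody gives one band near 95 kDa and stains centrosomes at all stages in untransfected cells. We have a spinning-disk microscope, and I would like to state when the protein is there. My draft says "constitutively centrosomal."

Your protein is scarce, yet your only live evidence comes from a CMV promoter. Excess protein can make a brief visitor look permanent. The antibody could give the same picture by recognizing a permanent coiled-coil protein near 95 kDa, even after affinity purification. Because both errors point toward permanence, the agreement validates neither. Report the observations and leave native timing open until you have done the following.

1. Knock mNeonGreen into the endogenous gene, in frame just before the stop codon, with no added promoter driving the fusion. Confirm the insertion by genomic PCR. This step matters most.
2. If the signal is weak, use two mNeonGreen copies joined by a flexible linker, encoded with different codons to limit recombination. Do not raise expression.
3. Compare growth and mitotic duration with the parental line. Normal growth can conceal a slow early mitosis.
4. Add red tubulin and film stacks in low-fluorescence medium with gentle illumination. Begin before mitosis so that you catch early arrival, and sample often enough to see a visit of a few minutes.
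5. Choose a consistent time zero, such as nuclear envelope breakdown. In each cell, record appearance and disappearance times t, anaphase onset A and cytokinesis C. Use t/A for early events and (t−A)/(C−A) for late ones. Report means, standard deviations and cell numbers.
6. Count positive cells in an unsynchronized culture. Their fraction should roughly match the fraction of the cycle occupied.
7. Stain depleted or null cells. Cross-reaction is only a possibility, with little direct evidence behind it, and this tests it for your antibody.

If a healthy knock-in shows a short visit, favor that result and call the protein "not detectable" at other times, since faint pools can be missed and tags can alter targeting. If it shows signal throughout the cycle, your draft stands.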